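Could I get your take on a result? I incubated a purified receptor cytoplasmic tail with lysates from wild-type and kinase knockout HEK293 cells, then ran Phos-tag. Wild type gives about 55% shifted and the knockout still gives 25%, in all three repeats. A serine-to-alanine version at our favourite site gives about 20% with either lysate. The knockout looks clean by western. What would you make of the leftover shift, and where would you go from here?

The leftover shift is most likely other lysate kinases phosphorylating other sites on the tail, unless it was there before you added lysate. A purified substrate can already carry phosphate, sometimes even from E. coli. The alanine mutant gives the same 20% with either lysate, so that background needs neither your serine nor your kinase, while essentially all the kinase-dependent signal needs the serine. That is a good result. The gap between 25% and 20% could be a second kinase weakly using your site, but it may be within quantification error.

I would first run both substrates with no lysate and with each lysate, all with and without subsequent lambda phosphatase. Remove phosphatase inhibitors beforehand, by recapturing the tail on beads if it is tagged. If the residual band collapses, it is phosphorylation. If it survives, check an ordinary gel for a contaminant or another form of the tail. A phosphatase-sensitive band without lysate means the prep came phosphorylated. In that case, dephosphorylate the batch, repurify it so the phosphatase cannot oppose your kinase, and score only the increase over a time-zero sample. Compare band positions too, since different sites often migrate differently on Phos-tag.

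Next, show that the effect is due to the kinase by rescuing the knockout with wild-type and kinase-dead versions. Only the active one should restore the shift. Then test purified kinase on both tails, because a lysate cannot distinguish direct phosphorylation from activation of a downstream kinase. A reasonable start is 20 to 50 nM kinase, 2 µM tail, 200 µM ATP and 10 mM MgCl2 at 30 °C, sampled from 2 to 60 minutes. A shorter incubation or less lysate may also improve your existing contrast, as slow background sites accumulate with time.

To identify the remaining sites, send the wild-type tail, untreated and from both lysates, for mass spectrometry, which will also show whether your serine still gains phosphate in the knockout. If it does, suspect a paralogue and try knocking that down. A truncated, active kinase missed by your antibody is less likely, and sequencing the edited alleles would help exclude it. If your claim is simply that this kinase drives phosphorylation of this serine, you can report the background without chasing it.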